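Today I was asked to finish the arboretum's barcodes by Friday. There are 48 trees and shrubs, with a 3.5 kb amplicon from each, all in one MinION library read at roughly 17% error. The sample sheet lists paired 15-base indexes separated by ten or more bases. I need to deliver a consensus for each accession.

Accepting four index edits would fill out thin samples quickly, but it could put maple reads among the oaks despite the spacing. Polishing won't reliably undo that, and I'd risk around ten times as many errors. I'll hold both indexes to two edits. Accessions below 30 reads can try three; after that, they wait for another run, planned for at least 100 each. Since the depth needed varies between pipelines, I'll rebuild a few deep samples from random subsets and see where agreement with independent references stops improving.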